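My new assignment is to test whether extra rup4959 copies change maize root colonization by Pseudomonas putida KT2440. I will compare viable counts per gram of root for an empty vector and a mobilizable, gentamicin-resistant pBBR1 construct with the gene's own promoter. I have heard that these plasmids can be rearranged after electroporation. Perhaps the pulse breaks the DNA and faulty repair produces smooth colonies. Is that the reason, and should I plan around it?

I should plan around it, although my explanation is a guess. What is reported is that some of these plasmids turn up rearranged after electroporation and not after conjugation. Electroporation might merely favour variants present in the preparation or arising during recovery. Nor has it been shown that the rearrangements make colonies smooth.

I do know that the intact construct makes the wild type crinkly, and that disabling one codon abolishes this. With an unchecked inoculum, unchanged root counts could simply mean that I had supplied no extra working cyclase.

I will mix 0.75 mL each of overnight KT2440, E. coli donor and pRK600 helper cultures, wash, and concentrate into 50 µL of LB. After a night on a 0.45 µm filter at 30°C, I will suspend the cells in 10 mL of M9 and select with 100 µg/mL nitrofurantoin and 50 µg/mL gentamicin. Then I will score 50 streaks after 48 hours at 30°C.

Both strains will be made by mating, and my rup4959 inocula will come from independent crinkly clones with sequenced plasmids.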